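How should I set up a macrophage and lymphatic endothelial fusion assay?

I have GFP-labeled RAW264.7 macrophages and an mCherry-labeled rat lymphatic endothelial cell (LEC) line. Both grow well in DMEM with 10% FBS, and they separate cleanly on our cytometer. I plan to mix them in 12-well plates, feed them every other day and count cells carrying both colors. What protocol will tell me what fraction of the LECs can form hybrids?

Double-positive cells arise when touching cells fuse, when a macrophage engulfs an LEC, or when two cells cross the laser together. The fusion component depends heavily on the medium. In 10% FBS, expect under 2% double-positive cells, whereas five days without serum can give roughly 30%. Use serum only for attachment.

1. Make fusion medium from low-glucose DMEM and 1% (10 mg/mL) low-endotoxin, fatty-acid-free BSA. Leave out serum and endothelial growth factors.
2. Seed 20,000 macrophages and 50,000 LECs per well in 1 mL of DMEM with 5% FBS, adjusting the density so that they touch. RAW264.7 cells need no stimulation.
3. The next morning, wash three times with calcium- and magnesium-free DPBS and add fusion medium. This is day zero.
4. Stay serum-free through day five, harvesting parallel wells daily. There is no established feeding schedule. If the medium acidifies, replace part of it with fusion medium in every serum-free well.
5. Gate on live single cells and calculate 100 × double-positive cells / all mCherry-positive cells.

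Keep one co-culture in 10% FBS as your negative control. As another check, the TLR4 inhibitor TAK-242 at 10 µM should remove about three quarters of the serum-free signal.

Starvation can kill LECs, and macrophages that eat them will inflate your count. Follow viability in starved monocultures, mix monocultures at harvest to measure background, and image co-cultures on slides coated with 0.2% gelatin. Convincing hybrids have both colors throughout the cytoplasm and multiple intact nuclei.

Serum withdrawal may mimic tissue stress, but that explanation is unproven. The evidence covers mouse myeloid cells with just one rat LEC line, so let your controls confirm the effect in yours. Report the result as fusion capacity under stress, since it does not estimate the rate in tissue.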